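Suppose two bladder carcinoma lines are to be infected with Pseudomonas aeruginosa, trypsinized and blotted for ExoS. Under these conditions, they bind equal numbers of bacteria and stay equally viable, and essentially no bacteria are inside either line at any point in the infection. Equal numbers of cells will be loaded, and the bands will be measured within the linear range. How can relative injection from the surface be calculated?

Trypsin removes exposed effector, so the protected signal is B = S + U, where S is ExoS injected from the surface and U is any that internalized bacteria contain or secrete. When cells take up bacteria, U is unknown, and equal binding cannot make B a measure of injection. Here both lines remain essentially free of internal bacteria throughout, so U is negligible and B₁/B₂ ≈ S₁/S₂. Binding and viability also match. Subtract background, divide one band intensity by the other, and report the result as relative surface injection.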